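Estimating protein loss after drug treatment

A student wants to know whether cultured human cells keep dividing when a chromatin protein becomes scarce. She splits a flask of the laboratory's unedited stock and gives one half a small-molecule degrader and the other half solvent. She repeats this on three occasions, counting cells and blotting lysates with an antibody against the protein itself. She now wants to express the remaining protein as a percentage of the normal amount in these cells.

Data like these arise whenever one population is divided and a protein is conditionally depleted in one portion. The untreated portion supplies the denominator, so the result depends on what that portion represents.

When depletion requires inserting a tag or regulatory cassette into the gene, the insertion can alter expression even with the switch off. A large percentage loss may then leave an almost normal amount, and the edited line must be compared with its parent using an assay independent of the tag.

Here the cells are unedited. The solvent control is already the unmodified parent, and the antibody detects the native protein. The ordinary comparison is therefore correct, and the student proceeds as follows.

1. She confirms that each pair was harvested at the same time, received the same solvent concentration, and gave bands within the linear range of detection.

2. She subtracts background and divides each band by its loading control or by total protein in the lane.

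3. For each independent experiment, she calculates r = normalised treated signal/normalised solvent signal. The percentage remaining is 100 × r, and the percentage depleted is 100 × (1 − r). An r of 0.2, for example, would mean that one fifth of the normal amount remains.

4. She reports the individual ratios and their average, with an estimate of uncertainty.

5. She compares cell counts between the same two groups over several divisions, because an effect on growth may appear later than the loss of protein.

The usual limits of a depletion experiment apply. Continued division shows that the remaining amount is sufficient under these conditions, without proving that the protein is dispensable. Slower division needs the customary specificity control, such as an inactive analogue of the degrader. Neither limit changes the denominator, and she can report her values directly as percentages of normal.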